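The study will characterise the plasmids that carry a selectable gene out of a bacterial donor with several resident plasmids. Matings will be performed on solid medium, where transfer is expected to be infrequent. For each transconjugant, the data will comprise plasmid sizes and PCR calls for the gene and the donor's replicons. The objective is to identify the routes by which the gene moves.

Each colony descends from a cell that received a product from a particular donor culture and maintained it. The data therefore reflect both parents. Under rare transfer, recipients can yield different main products, so a single recipient may leave routes undetected. This is known for one Salmonella IncA/C–IncX1 donor. Because laboratories report differing results, it will be checked here.

Four independent donor cultures will each be divided among several recipients. Colonies drawn from across the matings will be provisionally classed as apparent fusion, helper carrying the gene, original replicon without helper, or other. Counts will be tabulated by culture and recipient. The mating will be the unit of replication, since colonies within one may be siblings.

If classes follow the culture, further independent matings will be added. If they follow the recipient across cultures, the panel will be retained. Proportions will not be interpreted as natural rates.

Results will be given per recipient, and conclusions will be restricted to the tested strains even where these are unanimous.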